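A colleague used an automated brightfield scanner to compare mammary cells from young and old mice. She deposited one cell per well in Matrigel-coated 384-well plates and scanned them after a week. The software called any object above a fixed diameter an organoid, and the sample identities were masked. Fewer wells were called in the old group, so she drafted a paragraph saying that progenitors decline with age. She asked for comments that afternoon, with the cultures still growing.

The draft risks reporting smaller clones as fewer progenitors. If old cells produce less progeny in a week, more of their clones will fall below the scanner's cutoff, even with no change in progenitor frequency. Masking and a common diameter apply the rule consistently, but the rule still penalizes whichever group grows less. Among mammary luminal cells, visual scoring can lose around half the productive wells. That factor cannot be borrowed for an age comparison, so she needs her own measurement.

She should harvest the wells individually, whatever the software called them, using dispase followed by trypsin. Each harvest goes into adherent culture with irradiated fibroblasts, serum, EGF and 10 µM Y-27632 at 5% oxygen. Small and undetected clones should be plated entirely, and large ones diluted. After 6–7 days, the share of original wells giving epithelial colonies is the frequency. Colonies divided by the fraction plated gives each clone's output, which she should summarize separately. Until then, her paragraph can say only that old cells formed detectable organoids less often.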